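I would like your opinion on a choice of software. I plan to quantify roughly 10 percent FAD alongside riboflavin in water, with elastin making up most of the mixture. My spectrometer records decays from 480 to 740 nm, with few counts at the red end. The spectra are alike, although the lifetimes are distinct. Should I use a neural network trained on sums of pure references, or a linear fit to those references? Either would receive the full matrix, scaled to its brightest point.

What stands out is that both options get one scale factor per matrix, dim red end included. Either can then misjudge real mixtures and nearly lose your FAD, probably because the intensity pattern across wavelengths misleads it. Take the network, but change its input: after summing references, drop dim channels and scale each remaining decay to 1, doing likewise for samples. That can remove most of the error. Check it on your instrument with known real mixtures, since synthetic validation cannot expose this failure. Use the corrected input unless whole-matrix scaling recovers those mixtures across your range.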